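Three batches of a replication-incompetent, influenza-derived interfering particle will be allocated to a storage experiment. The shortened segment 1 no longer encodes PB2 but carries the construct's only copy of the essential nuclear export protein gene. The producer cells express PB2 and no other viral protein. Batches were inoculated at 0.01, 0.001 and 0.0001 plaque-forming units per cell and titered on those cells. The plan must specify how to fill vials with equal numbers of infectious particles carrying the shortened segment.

Vials will be filled by plaque titer, with volume equal to the target plaque-forming units divided by the mean of replicate titers.

Plaque counts can overstate segment content when producer cells make the segment unnecessary, since particles without it can then multiply, especially from sparse inocula. Here the segment provides the nuclear export protein, which the cells do not supply. Any lineage that loses it stops spreading, and every plaque requires it. The different inocula therefore call for no segment-ratio adjustment, and all three batches will be handled alike.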